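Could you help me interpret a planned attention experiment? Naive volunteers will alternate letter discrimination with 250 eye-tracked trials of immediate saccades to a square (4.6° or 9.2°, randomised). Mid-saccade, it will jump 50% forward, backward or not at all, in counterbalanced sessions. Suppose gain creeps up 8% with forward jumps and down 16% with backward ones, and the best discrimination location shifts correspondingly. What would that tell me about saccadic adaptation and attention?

The interpretation depends on the gain changes being automatic recalibration, so it is worth asking whether volunteers could simply be aiming where they expect the square to end up. A 50% jump is large enough that some may notice it. Deliberate aiming, however, tends to appear abruptly once someone grasps the rule, and should cover much of the jump in either direction. Your changes build gradually, cover only about a sixth of the forward jump and a third of the backward one, and are larger for shortening than for lengthening. That is the characteristic pattern of ordinary saccadic adaptation. Naive volunteers making immediate saccades to an unpredictable location also have little time or reason to plan an offset, so strategy is an unlikely explanation.

The no-jump session accounts for fatigue and practice, and counterbalancing deals with order. Those general influences would also not move the best discrimination location outward after forward jumps and inward after backward ones. For the 9.2° target, a matching shift would be roughly 0.7° outward or 1.5° inward, and about half that for the 4.6° target.

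The result would tell you that you had induced saccadic adaptation in both directions and that the focus of attention moved with it. It would support the view that attention and saccade targeting draw on shared or closely coupled spatial signals, which are recalibrated together.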